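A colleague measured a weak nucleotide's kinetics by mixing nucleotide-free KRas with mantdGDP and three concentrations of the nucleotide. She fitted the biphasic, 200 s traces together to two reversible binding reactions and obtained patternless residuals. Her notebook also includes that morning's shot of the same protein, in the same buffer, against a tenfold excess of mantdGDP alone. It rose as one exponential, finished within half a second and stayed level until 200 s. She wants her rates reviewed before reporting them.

A hasty fit would overstate the competitor's on-rate if part of the slow amplitude belonged to KRas itself. This can happen when a preparation contains a non-binding pool that only gradually becomes able to take up nucleotide. If that conversion is slower than competitor replacement, the off-rate should also come out too low.

Her shot with mantdGDP alone settles the matter. Excess probe would have captured any protein that became available later, producing a continuing rise. Instead, the signal was complete in half a second and remained level over the whole window used for competition. This preparation has no detectable slow phase of its own, and adding a conversion reaction would only introduce constants the data cannot determine.

Her analysis should go ahead as it stands. The late rise reflects replacement of the weak nucleotide by probe, and one set of constants already describes all three concentrations. She should report the fitted on- and off-rates with their uncertainties, give Kd as koff/kon, and state the probe off-rate used in the fit.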